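A microbiologist would naturally assume that sticky bacteria settle out of suspension. Settling, however, requires cells to collide and form sinking clumps. Some surface proteins hold packed cells together without producing such clumps, and reveal themselves through a pellet's slow dispersal. Any test with an added hurdle loses the positives that cannot clear it.

**Worked case**

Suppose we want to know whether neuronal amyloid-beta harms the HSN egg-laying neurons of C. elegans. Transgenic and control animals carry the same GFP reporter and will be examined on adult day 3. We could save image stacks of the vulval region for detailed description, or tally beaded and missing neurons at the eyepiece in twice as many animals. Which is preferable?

The tally has its own hurdle, since injury must progress to fragmentation, much as cohesion must progress to settling. Neurons that are deformed but continuous would pass, understating the harm however many were counted.

Take the stacks. In APOE4 worms, hooked, kinked or lengthened proximal axons look like wiring errors, but grow more frequent in adulthood and track egg-laying failure. Fragmentation sometimes tracks it too, though why this varies is unknown. For amyloid-beta, axon path remains a candidate measure.

Treat every imaging group with FUdR from mid-to-late L4, and score paths in about 80–100 animals per strain, adding L4 animals to check onset. Count beading and loss separately, confirming absent somas with Nomarski optics. Then validate both scores against internal hatching in untreated siblings.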